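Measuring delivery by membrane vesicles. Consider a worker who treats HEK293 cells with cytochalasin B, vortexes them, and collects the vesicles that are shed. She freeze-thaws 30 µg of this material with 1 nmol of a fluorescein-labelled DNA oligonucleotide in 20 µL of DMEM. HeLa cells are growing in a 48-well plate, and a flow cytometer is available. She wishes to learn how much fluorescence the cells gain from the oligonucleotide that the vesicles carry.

Removing unbound cargo is hazardous when a few tens of micrograms of naturally released vesicles must be recovered by ultracentrifugation. Nearly all their signal can disappear in one run, so such samples are normally applied unwashed and compared with an equal concentration of free cargo. These vesicles, however, were induced with cytochalasin B. They sediment in a benchtop centrifuge, and the customary wash is appropriate.

1. Complete three loading cycles. Each consists of freezing in liquid nitrogen, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm. Process a tube of oligonucleotide without vesicles alongside.
2. Dilute both tubes with buffered saline and centrifuge at 15,000 × g for 30 minutes. Remove the supernatants, and repeat the wash if carryover is appreciable.
3. Resuspend the pellet in DMEM, and treat the vesicle-free tube identically. That tube reveals any oligonucleotide that survives washing on its own.
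4. If the loaded dose is wanted, lyse a portion and read its fluorescence against standards in the same lysis buffer. Expect only around one percent of the input, or less, to remain. This rough guide has a narrow basis, so measure your own batch.
5. Add each sample to about 100,000 cells in a final 250 µL of medium containing vesicle-depleted serum. Set up untreated and lipofected cells as well.
6. Incubate for 4 hours, then wash, detach and analyse the cells by flow cytometry.
7. Subtract the fluorescence of cells given the washed blank from that of cells given washed vesicles, and state the percentage of positive cells.

The result describes cell-associated cargo and does not establish arrival in the cytosol. Some oligonucleotide may also sit on the vesicle surface. Digesting a separate portion with nuclease and washing it again shows how much is protected.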